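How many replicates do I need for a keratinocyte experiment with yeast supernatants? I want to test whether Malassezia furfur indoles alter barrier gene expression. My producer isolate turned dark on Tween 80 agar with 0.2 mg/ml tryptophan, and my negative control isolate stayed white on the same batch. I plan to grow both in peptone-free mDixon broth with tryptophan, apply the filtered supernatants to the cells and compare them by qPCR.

Validate the negative control before settling on replicates. An isolate that is white on Tween 80 agar at that dose may make abundant indoles in your broth. Production varies with the strain and its supply of carbon and inorganic sulfur, as well as nitrogen. You could be comparing two producers and wrongly conclude that indoles do nothing.

Plate both isolates, plus some spare candidates, on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. Keep them at 30 °C and compare each with its tryptophan-free plate on days 4 and 8. Challenge the pale ones for about ten days on a second base made from glucose, lipids and salts including sulfate.

Next, check that growth in broth is comparable, and divide blank-corrected supernatant OD400 by culture OD600. Finally, test the actual supernatants, prepared with and without tryptophan, by LC-MS or an aryl hydrocarbon receptor reporter. Even a consistently pale isolate can retain active indoles. Bear in mind that none of this establishes what either isolate makes on skin.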